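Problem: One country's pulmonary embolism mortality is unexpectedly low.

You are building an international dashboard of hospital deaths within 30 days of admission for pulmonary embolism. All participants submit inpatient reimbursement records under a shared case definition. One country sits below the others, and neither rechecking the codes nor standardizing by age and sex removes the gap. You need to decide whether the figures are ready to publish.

**Possible cause:** Embolism can kill soon after arrival. If that country bills emergency department deaths as outpatient care, they never reach your dataset, and countries that include them compare badly.

**Check:** Ask each provider how deaths before admission are billed. Plot deaths by day of stay and look for a shortfall on the arrival date. If everyone records these deaths alike, keep the ordinary rate of deaths over cases, D/N.

**Fix:** If recording differs, choose according to the data you can get.

- With emergency records, count deaths without admission that have embolism as the first diagnosis, E. Use (D + E)/(N + E) for each country that omits them.
- With inpatient records alone, subtract all stays that start and finish on the same date, N0, and their deaths, D0. Use (D − D0)/(N − N0) for every country, accepting that this hides some early deaths.

Publish the standardized comparison both before and after alignment, treating transfers identically.

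**Limits:** These fixes have been examined only for myocardial infarction in two countries. For embolism, run both where you can and see whether they agree. Severity, coding, stay length and prehospital deaths may explain what remains.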